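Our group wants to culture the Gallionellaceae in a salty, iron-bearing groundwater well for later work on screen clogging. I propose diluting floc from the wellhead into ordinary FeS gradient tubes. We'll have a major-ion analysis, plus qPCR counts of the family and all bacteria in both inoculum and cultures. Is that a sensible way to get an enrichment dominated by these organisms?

Include tubes with liquid medium over an FeS-free shelf from the outset. With Gallionellaceae-rich carbonated spring mat, these give a large majority at high dilution, against under a tenth in semisolid tubes. The benefit appears to carry over to saline groundwater, but it isn't established for sparse or low-oxygen populations.

Match your medium to the well's major ions, inorganic carbon and pH, with 0.19 mM ammonium and 0.29 mM phosphate. On a 1–2 mL base of 0.5% agarose, slant 0.5–0.8 mL of autoclaved 1:1 FeS and medium containing 1.3% agarose. Leave some base exposed and add 4.0 mL of liquid.

Run both designs in duplicate with equal medium, volume and dilutions, plus uninoculated blanks. After 14 days at well temperature, compare whole-tube Gallionellaceae copies and shares. Only counts far above input indicate growth. If neither grows, measure oxygen and Fe(II) where oxides accumulate, and dilute less.

This tells you which design works, without showing why. Choose the shelf if it wins by more than duplicates differ, otherwise retain semisolid tubes, and identify any isolates.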